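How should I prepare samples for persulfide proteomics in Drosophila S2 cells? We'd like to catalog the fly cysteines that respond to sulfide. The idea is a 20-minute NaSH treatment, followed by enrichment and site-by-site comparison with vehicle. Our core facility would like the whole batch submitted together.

Before preparing the batch, test NaSH against vehicle in your S2 assay, including the polysulfide Na₂S₄ as a positive control. Your pulse might yield little. In human HEK293 cells, a short salt treatment leaves almost every site without a measurable gain, while polysulfide boosts nearly all quantified sites. Site responses in fly cells aren't established, and labs get different results for unexplained reasons, with total persulfidation rising in several other mammalian cell types after 1 to 24 hours. If only polysulfide responds, explore other salt doses and timings. Submit once NaSH gives a rise.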